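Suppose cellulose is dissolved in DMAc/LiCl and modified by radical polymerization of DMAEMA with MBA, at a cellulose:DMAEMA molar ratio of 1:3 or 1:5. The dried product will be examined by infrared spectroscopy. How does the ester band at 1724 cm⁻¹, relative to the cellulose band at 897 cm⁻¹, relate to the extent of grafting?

Every PDMAEMA ester absorbs, whether attached or not. This reaction forms separate microgel particles, which stay with the cellulose through water precipitation and washing. Therefore:

Ratio = (particle ester absorbance + other ester absorbance) / cellulose absorbance.

The particle term dominates, raising the ratio roughly ten- to twentyfold. Only the second term can include grafts, although the band cannot establish that it does. The particles must therefore be removed while the cellulose is still dissolved. Dilute fivefold with DMAc/LiCl, centrifuge at 1,448 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Precipitate the filtrate in water, wash, dry and measure that solid.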